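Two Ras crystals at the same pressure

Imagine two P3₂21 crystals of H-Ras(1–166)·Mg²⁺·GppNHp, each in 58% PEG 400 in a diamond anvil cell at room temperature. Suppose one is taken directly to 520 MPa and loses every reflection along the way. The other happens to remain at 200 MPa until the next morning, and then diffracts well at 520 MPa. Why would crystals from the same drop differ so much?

These crystals respond to their pressure history. Uninterrupted compression beyond 300 MPa abolishes diffraction, while a night near 200 MPa preserves it at higher pressures. The mechanism is unknown. Waiting may permit a cooperative switch that avoids a disordered mixture of conformers, or time in PEG may simply toughen the lattice. If your conclusion depends on the reason, compare the hold with an equally long ambient-pressure soak, using the same medium and ramp rate. If you need only the structure, disregard the apparent limit and use the overnight hold, which applies under either explanation.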